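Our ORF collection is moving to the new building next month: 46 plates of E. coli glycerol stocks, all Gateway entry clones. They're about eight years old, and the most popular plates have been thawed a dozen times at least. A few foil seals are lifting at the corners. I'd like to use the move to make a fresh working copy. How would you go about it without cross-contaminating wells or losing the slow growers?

I'd make the copy before the move, growing fresh cultures from a single thaw of each plate, and make two sets: a working copy and an archive that stays shut. Try two little-used plates first, then do eight to twelve a day.

1. Fill labelled deep-well blocks with 1 ml LB per well and the right antibiotic, usually 50 µg/ml kanamycin for pDONR221 or spectinomycin for pDONR223. Check the backbones, since collections often mix them.
2. Keep the source plates on dry ice, wipe off frost and peel the foil while the wells are still frozen, because liquid on the seal is the main route between wells. If a plate thaws while sealed, spin it briefly before opening.
3. Thaw one plate at a time, check the A1 orientation and transfer about 5 µl with fresh filter tips. This gives tired stocks a larger inoculum than pins do. Reseal with new freezer-grade foil and refreeze promptly.
4. Grow under breathable seals at 37 °C for 16 to 20 hours, at a shaking speed you have checked for splashing. Include an uninoculated block and watch any wells that should be empty.
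5. Read the OD600 of a sample and list the weak wells. Give those another day in separate tubes. For blanks, recover 20 µl of the original in SOC for an hour and plate on selective agar. If nothing grows, miniprep or PCR from the old stock, since the DNA often outlasts the cells.
6. Mix cultures with an equal volume of 40% glycerol, dispense about 150 µl per well into both sets, seal and freeze at −80 °C.

Sequence a few wells per plate, concentrating on popular plates and lifted corners. Copying preserves any existing mixtures, so streak doubtful wells and verify single colonies.

Move the sets on dry ice in separate trips, into freezers that are already cold, and keep the originals until the copies check out.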